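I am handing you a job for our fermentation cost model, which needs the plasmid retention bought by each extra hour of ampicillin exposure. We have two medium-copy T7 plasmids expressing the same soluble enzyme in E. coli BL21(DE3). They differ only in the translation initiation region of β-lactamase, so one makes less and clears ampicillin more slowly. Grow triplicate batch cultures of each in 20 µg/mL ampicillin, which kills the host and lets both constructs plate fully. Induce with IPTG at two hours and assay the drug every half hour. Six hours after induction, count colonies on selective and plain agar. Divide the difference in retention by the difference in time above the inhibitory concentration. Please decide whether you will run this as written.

This calculation would give me a number, but it is retention per hour of ampicillin only if the altered initiation region affects retention entirely through drug lifetime. Nothing in the design measures that. The plating check does dispose of a simpler worry, that the weaker construct would be undercounted because it cannot grow on selective agar.

How could retention differ if the extra exposure bought nothing? Making and exporting β-lactamase costs the cell something, and T7 induction already strains protein production. Cells making less might survive induction better or compete better with plasmid-free cells. That construct would then clear the drug later and retain its plasmid better, with both effects caused separately by the same change.

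Is that stronger than the selection account? Ampicillin certainly kills plasmid-free cells while it lasts. But my general knowledge of these cultures is that β-lactamase can destroy 20 µg/mL quickly, quite possibly before induction at two hours. Plasmid-free cells should be rare then, and gain their main advantage afterwards. Both cultures could spend most of the decisive six hours without drug, and I would be dividing a difference in burden by a small, largely irrelevant difference in time.

I cannot say that burden dominates, since the slower construct might keep the drug well past induction. Still, the risk is substantial, and neither triplicates nor half-hourly assays would reveal it. Growing both constructs without ampicillin could expose an intrinsic difference, but would still leave the cost model with a slope drawn between two different plasmids. It is more direct to vary exposure while keeping the plasmid fixed.

I will not run it as written. I will split a culture of the lower-expressing construct into triplicate arms, keep ampicillin above the inhibitory concentration with top-ups guided by the planned assays, and end exposure with added β-lactamase at zero, two, four or six hours after induction. All arms will be plated at six hours. The model will get retention against measured exposure for that construct, reduced to one hourly figure only if the relationship is roughly straight.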